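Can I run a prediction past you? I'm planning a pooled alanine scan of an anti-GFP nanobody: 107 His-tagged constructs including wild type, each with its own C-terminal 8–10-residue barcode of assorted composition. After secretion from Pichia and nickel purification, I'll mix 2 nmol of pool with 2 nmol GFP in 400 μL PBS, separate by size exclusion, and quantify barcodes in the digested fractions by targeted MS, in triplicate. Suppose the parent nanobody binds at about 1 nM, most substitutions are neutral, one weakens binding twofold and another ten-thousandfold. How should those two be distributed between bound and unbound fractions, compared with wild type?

I picture one nanobody entering a mixture containing 5 μM GFP and 5 μM competitors, nearly all binding at 1 nM. Within seconds most GFP is occupied, leaving roughly 100 nM free if the amounts match exactly. At equilibrium, wild type is then about 99% bound, the 2 nM variant 98%, and the 10 μM variant only 1%.

On the column, my molecule faces tens of minutes of dilution. A tight binder releases slowly and can rebind GFP travelling alongside it, whereas the weak one lets go quickly and falls behind. I do wonder about the mixing ratio, since there is no spare GFP. A 10% shortfall would leave roughly 10% of wild type and 18% of the twofold variant free. That makes their difference easier to see, but both remain mostly bound.

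Could its barcode change its fate? The tail sits at the C-terminus, away from the binding loops. It would need to weaken affinity by tens of times to move a tight binder substantially into the unbound peak, which is unlikely for a short peptide there. A small tag effect could, however, rival a twofold mutation.

I expect the ten-thousandfold variant almost entirely in the unbound fractions, and the twofold variant predominantly bound, looking much like wild type. Its small unbound share may be up to about double that of wild type, but I would measure its affinity individually before assigning that difference to the mutation.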